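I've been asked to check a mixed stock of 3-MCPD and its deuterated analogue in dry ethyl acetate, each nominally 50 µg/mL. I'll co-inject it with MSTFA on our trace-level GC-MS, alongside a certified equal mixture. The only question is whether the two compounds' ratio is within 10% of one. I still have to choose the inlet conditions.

Water destroying the reagent is the obvious worry, but the solvent is dry.

What catches my attention is using heat to hurry a reaction, since too much drive can reduce the product. MSTFA boils near 130 °C and is probably flushed from a hot liner before finishing its work, so chloropropanol peaks can be larger near 100 °C. Reports conflict, and for trace detection I would check that with a temperature scan.

To mislead me, though, the loss would have to hide a peak or shift the ratio. This stock is far above trace level, and both forms undergo the same reaction in the same injection. Whatever fraction I lose cancels.

I'll use our ordinary 250 °C inlet, inject the stock and the certified mixture identically, and divide the stock's area ratio by the certified one. Anything from 0.9 to 1.1 passes.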